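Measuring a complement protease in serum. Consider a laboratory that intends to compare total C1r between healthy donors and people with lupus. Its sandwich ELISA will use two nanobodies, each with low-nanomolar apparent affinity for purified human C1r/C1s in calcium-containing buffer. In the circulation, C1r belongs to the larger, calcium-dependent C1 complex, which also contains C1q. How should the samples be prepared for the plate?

Affinity measurements make simple dilution look sufficient, but a nanobody pair with just these properties detects serum C1r only in the presence of EDTA. Untreated serum gives a false negative. EDTA probably exposes C1r by dismantling C1, although it may instead suppress another calcium- or magnesium-dependent interference in serum.

For that pair, dilute serum 1:100 in a PBS-based diluent containing 5 mM EDTA. EDTA plasma at 1:100 gives a comparable signal, while identically treated C1r-depleted serum is negative. Signals should be converted to total concentrations only after recovery and agreement across dilutions have been validated. Aliquots intended for intact C1 or activity assays must retain their calcium.

A different pair will not necessarily need the additive, so the laboratory should begin with one plate holding duplicate wells of serum, depleted serum and non-saturating purified protein, each with and without 5 mM EDTA. If EDTA increases the serum signal, leaves the depleted control near blank and still permits detection of purified protein, both donor and patient samples should be prepared with it.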